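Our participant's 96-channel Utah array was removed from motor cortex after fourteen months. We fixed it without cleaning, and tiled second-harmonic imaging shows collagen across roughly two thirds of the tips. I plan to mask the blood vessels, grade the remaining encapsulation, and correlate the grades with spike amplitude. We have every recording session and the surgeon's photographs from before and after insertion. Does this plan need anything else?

Keep those vessels, because they can identify the tissue. Normal pia can come out over the tips, and masking vessels leaves its collagen counted as scar.

Place the electrode grid on the pre-insertion photograph, then overlay a mirrored tracing of the vessels seen from the tip side. Corresponding paths indicate original pia. Evidence for this approach is limited, so check that deliberate misalignment worsens the fit.

Within matched regions, large spikes persisting into late sessions support displacement at removal. Weak recordings cannot settle whether those tips penetrated. Grade fibrosis without the pial tissue, looking separately for accompanying scar.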